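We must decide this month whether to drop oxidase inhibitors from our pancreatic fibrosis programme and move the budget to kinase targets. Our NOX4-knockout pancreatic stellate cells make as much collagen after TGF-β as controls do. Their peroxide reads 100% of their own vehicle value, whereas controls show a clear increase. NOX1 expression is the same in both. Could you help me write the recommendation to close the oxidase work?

The words "their own vehicle value" are what stop me. That denominator may have risen, leaving your knockout with abundant peroxide despite its silent response. NOX1 can support such a baseline at constant expression while p22phox, which it shares with NOX4, goes up. You could be abandoning a pathway that the cells still need.

Start by converting the original readings to H₂O₂ per mg protein per hour. Compare knockout with control under both vehicle and TGF-β, because your decision depends chiefly on this.

If knockout output is low and collagen induction persists, closing the work is reasonable. If it is high, blot p22phox and the other NOX1 partners, then transfect NOX1 siRNA into the knockout. Should peroxide and collagen induction both decline, test single and dual knockdowns in two unedited lines. If only dual knockdown works, recommend evaluating combined NOX1/NOX4 inhibition.

This pattern comes from liver cells, is not seen consistently across labs, and has not been shown to be caused by p22phox. Check it in your pancreatic cells before moving the money.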